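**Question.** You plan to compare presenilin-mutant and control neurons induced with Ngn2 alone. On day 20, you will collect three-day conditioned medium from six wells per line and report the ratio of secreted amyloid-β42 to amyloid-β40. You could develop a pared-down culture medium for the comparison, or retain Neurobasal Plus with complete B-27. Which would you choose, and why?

**Model answer.** Comparing genotypes under favourable conditions risks missing a difference that matters only in adversity. Expansin's assistance to a cellulose-modifying enzyme, for example, can disappear at the enzyme's ideal pH.

For respiration in these neurons, that risk is real: antioxidant-rich medium can obscure reduced spare capacity, probably by relieving stress. One would use B-27 minus antioxidants from day 5, waiting until day 20 with Ngn2 alone or day 12 with miR-9/9* and miR-124, and verify the effect because laboratories disagree.

Such concealment requires an endpoint that depends on the missing stress. Here the endpoint is amyloid secretion, which presenilin alters directly by cleaving the precursor, and which can be measured in complete medium. I would retain complete B-27 and collect as planned.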